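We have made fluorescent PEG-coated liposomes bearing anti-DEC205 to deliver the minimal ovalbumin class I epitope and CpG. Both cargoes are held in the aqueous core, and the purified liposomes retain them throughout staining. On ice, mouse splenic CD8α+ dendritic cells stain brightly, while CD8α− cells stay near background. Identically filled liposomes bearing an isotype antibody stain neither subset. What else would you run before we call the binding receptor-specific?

An ordinary receptor block will finish the job. Minimal peptides and phosphorothioate CpG can bind dendritic cells independently when they hang exposed on an antibody. Yours stay inside the liposomes, where they cannot touch the cell surface, so there is no reason to add cargo competitors or redesign the antigen.

Choose a subsaturating liposome dose, preincubate cells with 100 µg/ml unlabelled anti-DEC205 for 15 minutes, and compare median fluorescence with unblocked cells and your isotype liposomes. If CD8α+ staining falls to the isotype level, report the binding as DEC205-specific.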